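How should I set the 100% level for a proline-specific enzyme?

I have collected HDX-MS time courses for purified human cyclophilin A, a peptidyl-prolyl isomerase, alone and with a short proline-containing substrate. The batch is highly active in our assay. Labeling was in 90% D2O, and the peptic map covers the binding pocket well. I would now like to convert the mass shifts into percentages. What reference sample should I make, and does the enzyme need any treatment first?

Best answer: Most people would start by leaving the protein in deuterated guanidine for a few hours, and that is the right choice for you.

Pretreatment matters when the protein is an active protease. Such an enzyme can cleave itself in the denaturant, so peptides containing its target residues vanish from the reference. One then makes the reference both with and without an active-site inhibitor. Your enzyme also recognizes proline, but it is an isomerase. It interconverts the cis and trans forms of a peptide bond and leaves the chain intact, however active the batch is.

Dilute it into buffer containing reductant and 6 M deuterated guanidine, keeping the final deuterium fraction at 90%. Leave it for about three hours at 25 °C, then quench, digest and measure it exactly as you did the time points.

For each peptide, subtract the undeuterated centroid mass from both the labeled and reference centroids. Divide the first difference by the second and multiply by 100. You have no need for an inhibitor.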